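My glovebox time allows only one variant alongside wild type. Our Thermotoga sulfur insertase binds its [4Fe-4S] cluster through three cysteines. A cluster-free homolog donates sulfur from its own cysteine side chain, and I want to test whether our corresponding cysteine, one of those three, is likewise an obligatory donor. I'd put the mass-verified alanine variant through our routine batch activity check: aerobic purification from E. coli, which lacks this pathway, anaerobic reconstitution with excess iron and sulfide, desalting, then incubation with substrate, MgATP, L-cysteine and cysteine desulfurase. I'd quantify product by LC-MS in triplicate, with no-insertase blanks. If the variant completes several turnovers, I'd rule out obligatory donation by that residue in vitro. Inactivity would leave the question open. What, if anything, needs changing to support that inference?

The inference runs in one direction only: repeated product formation without the cysteine would show that its sulfur is not required. The test is therefore whether the variant could appear to turn over while that residue remained obligatory.

Removing a cluster ligand may impair reconstitution or make the cluster less stable during desalting, so variant and wild type may differ in cluster content as well as in the side chain. This could explain low or absent activity, but inactivity is already treated as inconclusive. Cluster characterisation is not needed to interpret a positive result.

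Product might instead come from another source. The host lacks the pathway, which removes an endogenous insertase as a candidate, and the no-insertase blanks cover product in the substrate or formed by the other reagents. Mass verification establishes the substitution. A trace of wild type, say 1%, would need hundreds of turnovers to mimic several by the variant, and the parallel wild-type reaction would show whether that was even possible.

Reconstitution could leave bound sulfur that survives desalting, and the desulfurase can generate free sulfide. The variant might then activate the substrate with ATP and let that sulfide attack, a route the blanks would not reveal. This would matter for a claim that the cluster is the donor, or that wild type never uses the cysteine. Neither claim is being made. Sulfur arriving by any such route still comes from somewhere other than the missing side chain, so the residue would be dispensable under these conditions.

Finally, the desulfurase system might regenerate a sacrificed cysteine, making multiple turnovers by wild type ambiguous. That cannot rescue the variant. Sulfur donation leaves dehydroalanine, which can accept sulfur again, whereas alanine has an unreactive methyl group. Several products per enzyme would also exceed a single stoichiometric transfer, and incomplete cluster loading would only make turnover calculated from total protein conservative.

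Nothing needs changing. Run the assay as planned, and take several turnovers above the blank as ruling out obligatory donation by that cysteine under these in vitro conditions.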